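## Delivery can compress a soft graft

When implanting a preformed neural graft, it is usual to load it into a fine, open needle and withdraw the needle over a stationary plunger. Assuming that a narrow bore and gentle release protect the graft is unsafe. In rat brain, this method occasionally leaves agarose-encased grafts with compressed cell aggregates and wavy axons, an observation resting on limited qualitative histology. The damage is present immediately and shows in thick, cleared sections that leave the graft uncut, so poor architecture found later cannot simply be blamed on degeneration or sectioning.

## Sheathe the needle

A workable approach is to cover the tip during descent. Sheathed grafts keep distinct cell body and axon zones without visible compaction, though this rests on limited histology without a side-by-side comparison.

1. Close one end of a 2 cm length of Isoplast 2510 tubing (559 µm inner, 686 µm outer diameter) with an electric bag sealer.
2. Trim the seal to 0.5 mm and cut it three times, parallel to the tubing, to vent and weaken it.
3. Load the graft into the needle (420 µm inner, 534 µm outer diameter), add the sheath, and attach the needle to a stereotactically mounted syringe.
4. Open the dura and advance to depth.
5. Fix the needle and pull the sheath upward with forceps to break the seal.
6. Hold the plunger with a stationary arm and withdraw the needle and sheath.

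## Why compression happens

Open needles can core soft tissue, and soft gels buckle under lengthwise load. A possible explanation is therefore that brain tissue enters the bore during descent and compresses the graft. Loading or friction during release could also be responsible, and a sheath would not be expected to fix either.

If compression persists with the sheath, image grafts before loading and after release into medium, without entering brain. Any new compression means loading or release needs fixing.

## Limits and default

This experience covers rat dopaminergic neurons in 398 µm, 1% agarose columns, inserted 12 mm into rat brain through one bore size. Other needles, speeds, gels, cell suspensions and larger brains are untested, so treat compression there as possible. The sheath adds about 150 µm to the diameter, with unknown effects on brain injury.

By default, deliver soft columnar grafts through a sheathed needle, open the sheath at depth, and withdraw over a stationary plunger.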